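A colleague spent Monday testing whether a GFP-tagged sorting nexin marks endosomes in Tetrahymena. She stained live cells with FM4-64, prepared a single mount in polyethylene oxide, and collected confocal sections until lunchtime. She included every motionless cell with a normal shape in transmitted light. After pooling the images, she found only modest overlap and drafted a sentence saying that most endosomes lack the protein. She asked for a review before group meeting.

Taking every still, healthy-looking cell is customary, but it admits cells whose dye has collected outside ordinary endosomes. Mounted Tetrahymena can acquire apparent multivesicular phagosomes that concentrate FM4-64, and a long session in polyethylene oxide favors them. If they lack the nexin and contain a fraction f of the measured dye, the dye's score falls to 1 − f times its proper value. This bias is predicted rather than measured, so she should plot her scores against acquisition time.

Her conclusion should wait for a repeat, because single sections can miss the bodies. She should use a trial slide to learn when large, stained compartments with internal vesicles become frequent, and replace mounts before then. Normal food vacuoles and posterior endosome clumps do not count.

With that rule fixed and GFP switched off, she should examine each cell's full depth in the FM4-64 channel and photograph only those largely free of the bodies, logging the rest. Erasing the bodies from existing images is less safe, since affected cells may have other trafficking changes.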